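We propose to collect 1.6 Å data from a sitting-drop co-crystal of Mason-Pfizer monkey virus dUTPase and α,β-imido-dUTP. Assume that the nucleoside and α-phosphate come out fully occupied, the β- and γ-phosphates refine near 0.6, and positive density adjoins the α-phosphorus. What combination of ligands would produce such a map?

Diffraction averages over unit cells. If a fraction q holds substrate and the rest holds product, then

ρ(observed) ≈ qρ(substrate) + (1 − q)ρ(product).

Both ligands have an α-phosphate, so its total occupancy is 1. Only substrate has the attached leaving group, so q = 0.6 and product contributes 0.4. A pentacovalent model fits the added density comparably, but explains this imbalance less well.

At the extra peak, the substrate contributes almost nothing. The equation can therefore fill it only if the product coordinates include an atom there. Soaked dUMP has none, and no adjustment of q will supply one. The dUMP in fully aged co-crystals of this enzyme and analogue has an oxygen in that position. Thus a failed fit with the soak cannot rule out a mixture.

To obtain the right product term, duplicate the sitting drops, wait more than 4 days, and solve a crystal whose omit maps show no remaining β- or γ-phosphate. Superpose its dUMP and refine it at 0.4 alongside substrate at 0.6.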